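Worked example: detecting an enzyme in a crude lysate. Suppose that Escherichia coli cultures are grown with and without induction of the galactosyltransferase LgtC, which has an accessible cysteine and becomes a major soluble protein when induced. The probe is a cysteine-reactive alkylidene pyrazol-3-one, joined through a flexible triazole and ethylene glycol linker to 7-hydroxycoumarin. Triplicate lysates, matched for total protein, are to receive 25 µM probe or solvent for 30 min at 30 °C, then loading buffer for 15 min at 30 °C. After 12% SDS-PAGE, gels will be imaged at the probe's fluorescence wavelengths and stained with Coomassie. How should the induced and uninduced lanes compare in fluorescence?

The first question is whether there is enough probe. As a rough estimate, a lysate containing 1–2 mg/mL protein, with LgtC making up 10–20%, holds 3–12 µM enzyme. Accessible host cysteines and diluted glutathione might each contribute tens of micromolar thiol. They will compete for the 25 µM probe and give background, but LgtC remains by far the most abundant single protein target. Suppressing its labelling would take a much larger thiol excess, such as millimolar DTT, which is not specified.

The second is whether the label survives. Michael adducts of this kind can reverse, particularly on boiling, but 15 minutes at 30 °C is gentle and should preserve a useful fraction. A 10 µL sample contains roughly 30–120 pmol LgtC, so even 10–20% labelling puts several picomoles or more into one band.

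The third is whether reaction extinguishes the fluorescence. That would require the adduct to lose nearly all its emission. The reactive alkene is electronically separated from the coumarin by a flexible linker, so addition should barely shift the dye's spectrum. It also removes a conjugated potential quencher. The coumarin itself is a much poorer Michael acceptor and should remain intact.

The induced lanes should therefore show a prominent fluorescent band at roughly 33–36 kDa, matching the induced Coomassie band and weak or absent without induction. Both probe-treated sets should show fainter host bands, while solvent lanes should be essentially dark. This demonstrates detection of abundant LgtC, though it does not by itself establish selectivity.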